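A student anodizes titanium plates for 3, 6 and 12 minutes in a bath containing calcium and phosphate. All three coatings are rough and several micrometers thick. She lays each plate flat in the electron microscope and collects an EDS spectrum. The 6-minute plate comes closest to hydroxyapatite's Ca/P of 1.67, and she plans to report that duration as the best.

1. Is her choice secure?

No. Rough, layered coatings can read up to about 0.5 higher face-on than in section. The gap varies, so another duration could win.

2. What should she measure instead?

She should polish cross-sections, which provide flatness and depth control, and take at least three line scans each. For every scan, she divides average calcium by average phosphorus, in atomic percent, within the outermost 2 µm, omitting resin, pores and inner oxide.

3. How can she check the answer?

Evidence for this approach is limited, so she should see whether diffraction finds hydroxyapatite in her winner.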